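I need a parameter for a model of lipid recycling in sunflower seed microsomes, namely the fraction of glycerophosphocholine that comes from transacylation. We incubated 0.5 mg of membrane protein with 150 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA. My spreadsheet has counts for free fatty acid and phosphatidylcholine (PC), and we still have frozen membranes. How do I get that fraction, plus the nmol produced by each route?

Counts like yours reflect the dose as well as the membranes, and excess LPC can make hydrolysis dominate. Safflower's pool is around 14 nmol/mg, suggesting that you added a twentyfold excess. Measure your endogenous LPC per tube, E, then repeat with added LPC, A, matching it. This effect is poorly documented, so check 0.5–5 times E.

Let H be fatty acid counts and T be counts in PC plus diacylglycerol, which probably derives from it. Your fraction is (T/2)/(T/2 + H). Allow for endogenous dilution with S = stock specific activity × A/(A + E). Transacylation then supplies approximately T/(2S) nmol, and hydrolysis supplies H/S.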